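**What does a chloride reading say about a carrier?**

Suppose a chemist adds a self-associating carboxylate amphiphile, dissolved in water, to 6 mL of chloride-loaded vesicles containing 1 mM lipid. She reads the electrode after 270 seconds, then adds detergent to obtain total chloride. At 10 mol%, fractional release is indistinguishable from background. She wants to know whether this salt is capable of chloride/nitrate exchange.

Retest from DMSO, the default stock solvent. At low efflux, release ≈ background + dose × delivered fraction × intrinsic activity. Background-level release thus cannot prove inactivity, and DMSO can uncover transport missed from water.

Directly add 0.10 × 1 mM × 6 mL / 5 mM = 120 µL of 5 mM stock, subtracting a matched blank.

Delivery must be checked experimentally, since labs' findings conflict, and 95:5 water/ethanol sometimes equals DMSO in pH-gradient assays, without known explanation. Compare all three solvents under identical conditions, reporting stock solvent and concentration.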